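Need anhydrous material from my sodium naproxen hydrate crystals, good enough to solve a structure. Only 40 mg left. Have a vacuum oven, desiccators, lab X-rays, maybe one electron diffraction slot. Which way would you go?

I'd dry a little and aim for electron diffraction, since dehydration usually leaves crystallites too small for lab single crystal work. First, though, check the Cambridge Structural Database, as an anhydrous structure is already published and a powder match may be enough.

Dry 5 mg under vacuum at about 60 °C overnight, then seal it promptly in a capillary because it rehydrates in humid air. Use the slot only if the powder pattern is sharp and you still need a structure. Load the grid dry.

Meanwhile, dry another 10 mg and try diffusing dry ether into a solution in anhydrous methanol. That could give X-ray quality crystals, though possibly of a solvate or another polymorph. Keep the remaining 25 mg, with structure solution from capillary powder data as your fallback.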